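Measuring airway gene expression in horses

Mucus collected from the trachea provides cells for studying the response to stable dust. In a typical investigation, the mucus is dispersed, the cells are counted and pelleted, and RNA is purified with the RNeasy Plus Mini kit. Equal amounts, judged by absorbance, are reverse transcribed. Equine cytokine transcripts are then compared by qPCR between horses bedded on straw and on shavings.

Tracheal mucus contains bacteria that probably survive lysis buffer, so their DNA can escape removal and inflate RNA readings. Repeated DNase treatment degrades RNA. Instead, vortex about one million cells in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes. Centrifuge at 12,000 × g for 1 minute, apply the supernatant to the gDNA eliminator column, and purify without DNase. This approach rests on limited human sputum evidence, so compare aliquots with and without beads by universal bacterial PCR, omitting reverse transcription and including a no-template control.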